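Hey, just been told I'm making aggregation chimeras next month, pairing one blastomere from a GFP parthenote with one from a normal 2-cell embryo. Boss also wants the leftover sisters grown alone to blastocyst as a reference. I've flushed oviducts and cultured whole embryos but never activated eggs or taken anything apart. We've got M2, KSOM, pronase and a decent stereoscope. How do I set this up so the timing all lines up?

Give both sets of females their hormones together and activate the GFP eggs the morning after hCG, so both reach the 2-cell stage on the same day. You'll also need hyaluronidase, strontium chloride, cytochalasin B, calcium-free activation medium and calcium/magnesium-free M2. For the leftover sisters, order a single-step human IVF medium such as SAGE 1-Step, because lone parthenote halves can fail in KSOM that supports whole parthenotes and normal halves.

1. On day −2, give 5 IU PMSG at 5 pm.
2. On day 0, give 5 IU hCG at 5 pm and mate only the non-GFP females.
3. On day 1, collect GFP eggs at 8 am and remove the cumulus. Activate in 10 mM strontium with 5 µg/ml cytochalasin B, which keeps them diploid, for five hours. Wash well and culture those with two pronuclei in KSOM.
4. On day 2, flush the normal embryos around midday. Remove both sets of zonae in 0.5% pronase, washing as soon as they thin. After five to ten minutes in calcium/magnesium-free M2, separate the cells with a flame-polished pipette.
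5. Push each pair together in a needle-made dimple under equilibrated medium and oil. Give each leftover sister its own labelled drop, and recheck contact after an hour.
6. Expect compaction on day 3 or early on day 4, and blastocysts on days 4 to 5.

Practise once on spare embryos, comparing both media on parthenote halves, since your KSOM may be fine. Then use the better one for chimeras and sisters alike, so the reference is comparable. Start with twice the eggs you think you need, and keep some intact parthenotes as an activation control. Check that your GFP donors are homozygous, or some parthenotes may be unlabelled.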